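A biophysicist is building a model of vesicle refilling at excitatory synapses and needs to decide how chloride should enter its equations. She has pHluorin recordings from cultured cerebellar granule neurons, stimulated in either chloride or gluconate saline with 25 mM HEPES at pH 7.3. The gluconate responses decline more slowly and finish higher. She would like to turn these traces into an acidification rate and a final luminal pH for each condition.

Begin with what a new vesicle contains. Endocytosis encloses bath solution, so reaching pH 5.6 from 7.3 requires titrating its buffers. A buffer at concentration C takes up C × [b(5.6) − b(7.3)] protons, where b(pH) = 1/(1 + 10^(pH − pKa)). This is about 9 mM for 25 mM HEPES, a fifth of that for 5 mM, about 1.5 mM for 119 mM gluconate, and essentially nothing for methanesulfonate.

Next consider supply. Pumping continues only while charge is compensated. In the proposed mechanism, chloride efflux supports the glutamate uptake that provides this compensation. With chloride, the pump reaches resting pH despite extra buffer. Without it, delivery stops after a limited amount, and the pH drop is roughly that amount divided by the mean buffer capacity.

It follows that equal HEPES can affect the two conditions unequally. Gluconate can leave a plateau at 25 mM that is absent at 5 mM or in methanesulfonate. Gluconate's small buffering term may not explain the whole difference, so arithmetic cannot replace these steps.

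1. Vary demand by pairing each of the three anions with 5 and 25 mM HEPES. Switch just before recording to limit cytosolic changes, and separate GABAergic boutons using a luminal VGAT antibody.
2. Remove amplitude differences by scaling baseline to zero and stimulation's end to one. Fit F(t) = P + (1 − P) × exp(−t/τ), leaving P free.
3. Since τ includes retrieval, isolate acidification by applying pH 5.25 MES saline immediately after stimulation. Image at about 5 Hz and fit the protected decay, taking background and exchange speed from an unstimulated quench.
4. If the plateau resists acid, convert it to pH. Brightness follows f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))), so plateau brightness is q = f(5.6) + P × [f(7.3) − f(5.6)]. Inverting gives pH = 7.09 − log10(1/q − 1)/1.35. Thus P = 0.1 implies about pH 6.3.

If only slowing survives every substitution, the model should let chloride increase the rate and let buffering govern the low-chloride endpoint. The supporting evidence is thin and hippocampal, so these measurements must establish whether granule neurons agree.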